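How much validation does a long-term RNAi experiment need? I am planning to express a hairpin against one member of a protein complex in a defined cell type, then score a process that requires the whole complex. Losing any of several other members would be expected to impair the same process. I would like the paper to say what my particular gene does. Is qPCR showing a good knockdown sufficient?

Most people would run qPCR on the target, see a large drop and move on to the phenotype. That confirms the target is down, but it leaves open what else the cells have lost.

In Drosophila larval motor neurons, a hairpin against Rbp also removes around half of unc-13 mRNA and two-thirds of the Unc-13A at active zones, and it lowers cac and Rim mRNA. This possibly reflects joint regulation and assembly of the components. Direction matters, since unc-13 RNAi leaves Rbp mRNA unchanged. Your complex could go either way, so check it as follows.

1. Choose the two or three closest partners, starting with the one whose loss would best mimic your phenotype. This is the essential addition.
2. Match controls for driver, transgenes and insertion site, as applicable. Include a direct knockdown of the main partner as a benchmark.
3. Isolate the cells expressing the hairpin, with enough biological replicates to detect a 30–50% decrease.
4. Measure the target, the partners and an unrelated gene. For each, calculate E^(control Cq − knockdown Cq), where E is the measured amplification factor per cycle. Divide by the geometric mean of the same quantity for two stable references.
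5. Put a confidence interval on each ratio. A transcript counts as preserved only if the interval excludes a loss that would matter.
6. Stain for the partners and quantify them where the complex works. Normal mRNA does not guarantee normal protein.
7. If a partner drops, try restoring it in the knockdown, which may reveal its share. Another perturbation that spares it can help you ask whether the phenotype arises without that loss, but repeat the whole panel there.

With steady partners, write up your gene as the leading explanation. With a depleted one, write up a combined perturbation and hold the single-gene claim until you have separated the two.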